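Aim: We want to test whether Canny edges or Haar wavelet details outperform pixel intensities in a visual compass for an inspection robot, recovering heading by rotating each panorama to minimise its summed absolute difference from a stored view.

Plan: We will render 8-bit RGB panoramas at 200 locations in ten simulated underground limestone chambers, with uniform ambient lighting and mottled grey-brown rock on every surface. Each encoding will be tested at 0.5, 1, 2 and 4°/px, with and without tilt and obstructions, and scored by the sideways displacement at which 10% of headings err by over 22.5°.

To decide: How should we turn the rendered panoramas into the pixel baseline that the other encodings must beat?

A summed absolute difference grows with any change in pixel value, whether it comes from turning, moving or a change in illumination. In a real cave, a lamp travelling with the robot could make raw intensity an unfairly weak opponent. Our lighting is uniform and ambient, however, so a patch of rock should keep its brightness between views. Histogram equalisation has no lighting change to correct, and it could alter the values of unchanged rock whenever an obstruction enters the scene. Local contrast normalisation would make the baseline partly an edge encoding, blurring the comparison we want.

Converting to grey could hide landmarks that differ in hue but share a brightness. With grey-brown rock on every surface, though, we expect the three channels to rise and fall together, so RGB would mostly supply the same pattern three times. For the same reason, the exact channel weights should hardly matter. The mottling survives in grey, and it provides the heading information in a scene without directional shading.

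The processing itself can create differences that have nothing to do with heading. If we reach 4°/px by picking individual pixels, fine mottling can alias into a coarse pattern that changes with tiny movements. Averaging over each output pixel largely prevents this while preserving the broad patches most likely to survive sideways displacement. Subtraction of unsigned 8-bit values can also wrap around, turning a difference of minus one into 255. A nearly perfect match would then score badly, which could hand the other encodings a false victory.

Tilt and obstructions will raise the mismatch too, but coping with them is part of what we are testing, so we should leave their effects in the images.

We will use ordinary greyscale, converting to floating point with the standard weights of 0.299, 0.587 and 0.114 for red, green and blue, then averaging by area to each resolution, with no normalisation. Those same images will be the input to Canny and Haar. We are confident this is a fair baseline for these chambers.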